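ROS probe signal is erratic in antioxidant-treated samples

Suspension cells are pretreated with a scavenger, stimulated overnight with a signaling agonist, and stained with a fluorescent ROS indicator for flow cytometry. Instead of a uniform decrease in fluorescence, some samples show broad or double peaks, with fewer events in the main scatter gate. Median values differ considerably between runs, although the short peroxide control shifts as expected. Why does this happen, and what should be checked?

The likeliest cause is cell death during the overnight treatment. Loss of events from the main scatter gate suggests that cells are shrinking or fragmenting. Dying cells can brighten as their mitochondria fail, then dim as the probe leaks out, producing double peaks and unstable medians. The peroxide control shows that the probe and cytometer work, but says nothing about overnight survival.

The quickest check is to run vehicle, scavenger alone, agonist alone and the combination with annexin V and a viability dye spectrally separate from the probe. Backgate each ROS peak and take absolute cell counts. If the extra peak disappears in live, annexin-negative singlets, death explains it. Titrate both compounds down and measure ROS earlier, at around 1, 3 and 6 hours. Toxicity confined to the combination may be a real interaction worth following up.

Next, check the scavenger. N-acetylcysteine, for example, acidifies medium at millimolar concentrations, and thiols can oxidize during storage or generate peroxide in culture. Prepare it fresh, adjust the stock to pH 7.4 and, for NAC, try 1 to 5 mM. A cell-free well containing medium, scavenger and probe, read on a plate reader, can reveal direct interference.

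If live cells still vary, suspect uneven loading. Wash out the treatments and stain equal cell numbers, typically at 0.5 to 1 million per mL. For DCFDA, start with 2 to 5 µM for 30 minutes at 37°C in serum-free buffer, protected from light. Stagger staining so that every tube waits equally long, and reread the first tube at the end to detect drift.

Include unstained cells for each treatment, since stress can increase autofluorescence. Collect at least 10,000 live singlets and report background-subtracted medians relative to the same day's vehicle, alongside viability. If the peaks become clean but still do not fall, confirm with a chemically different probe, because the scavenger may not remove the species being detected.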